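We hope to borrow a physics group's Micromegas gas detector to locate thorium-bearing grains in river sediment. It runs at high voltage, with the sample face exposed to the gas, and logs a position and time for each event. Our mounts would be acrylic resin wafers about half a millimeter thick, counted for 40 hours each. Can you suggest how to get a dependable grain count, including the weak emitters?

Your detector will build its picture from electrical pulses amplified in gas, and a cluster of pulses need not mark a grain. On the BeaQuant, another gas detector, air pockets in the surface of thick epoxy yield faint false spots. On average these gain strength for hours and then stabilize, while long-lived particles are constant and dust spots weaken. A summed picture conceals those differences.

Begin by polishing your wafers thinner than about 100 µm, which almost abolishes pocket spots in that system. Your resin and detector may give different time courses, so check them within each run.

Use electron microscopy with elemental mapping to pick several thorium grains of high and low activity, several pockets well clear of them, and an undamaged empty region. Sort all the events, including the earliest, into 25 bins of 96 minutes. Divide each bin by its region's total, and plot the questionable spots alongside.

If the pockets gain while the grains and empty region are constant, leave out gaining spots as probable artifacts. Otherwise, decide on the weak spots by elemental mapping.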